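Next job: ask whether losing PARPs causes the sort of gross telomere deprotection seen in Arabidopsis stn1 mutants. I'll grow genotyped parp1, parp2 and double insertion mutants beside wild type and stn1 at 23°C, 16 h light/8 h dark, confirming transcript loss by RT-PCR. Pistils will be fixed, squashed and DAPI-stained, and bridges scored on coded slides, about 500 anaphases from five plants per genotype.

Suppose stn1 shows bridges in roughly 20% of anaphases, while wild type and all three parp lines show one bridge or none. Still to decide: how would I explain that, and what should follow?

If this negative result were wrong, the fault would have to lie somewhere that the stn1 control cannot test, since its 20% bridges show that fixation, staining and scoring work. One candidate is the joining step. A bridge requires an uncapped end to fuse, and PARPs contribute to alternative end joining, so their loss might expose telomeres while preventing fusion. However, Ku- and ligase IV-dependent joining remains available, and Arabidopsis has considerable redundancy in end joining. Masking would have to reduce about 100 bridges per 500 anaphases to one or none. A partial reduction is plausible, but near-total suppression is not, and stn1-like deprotection should also cause evident growth and fertility defects.

Another candidate is residual PARP activity. Confirmed transcript loss makes leaky alleles unlikely, and the double mutant addresses redundancy between the two main enzymes. The remaining family member, PARP3, is expressed chiefly in seeds and is a poor candidate for complete compensation in pistils.

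The straightforward explanation therefore holds: PARP1 and PARP2, singly or together, are not required to prevent gross telomere deprotection under these growth conditions. Zero or one bridge in 500 puts the frequency below roughly 1%, far from stn1, and an isolated bridge is compatible with wild-type background. Capping by STN1 and its partners evidently remains effective.

This should be reported as a clear negative, with no need for a larger bridge screen. If subtler roles are of interest, terminal restriction fragment analysis across generations would test length maintenance, and fusion PCR would detect rarer joining events. Those would address further questions, and the present conclusion does not depend on them.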